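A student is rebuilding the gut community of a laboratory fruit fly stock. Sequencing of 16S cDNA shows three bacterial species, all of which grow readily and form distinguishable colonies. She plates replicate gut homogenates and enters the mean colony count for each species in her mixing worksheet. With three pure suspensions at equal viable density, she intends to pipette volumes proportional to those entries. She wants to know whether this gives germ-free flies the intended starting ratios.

Let species i have N_i viable cells, each holding r_i rRNA molecules. Its RNA read fraction is approximately N_i r_i / Σ(N_j r_j). Unequal r values therefore distort recipes copied from RNA reads, which is why sequencing-based recipes default to DNA.

Her worksheet, however, contains colony counts. These estimate N_i directly, so r never enters. For total volume V, she should pipette V_i = V × N_i / ΣN_j, exactly as intended. Outcomes with defined communities differ between laboratories, so she should still check survival and weight against germ-free and conventionally colonized flies.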